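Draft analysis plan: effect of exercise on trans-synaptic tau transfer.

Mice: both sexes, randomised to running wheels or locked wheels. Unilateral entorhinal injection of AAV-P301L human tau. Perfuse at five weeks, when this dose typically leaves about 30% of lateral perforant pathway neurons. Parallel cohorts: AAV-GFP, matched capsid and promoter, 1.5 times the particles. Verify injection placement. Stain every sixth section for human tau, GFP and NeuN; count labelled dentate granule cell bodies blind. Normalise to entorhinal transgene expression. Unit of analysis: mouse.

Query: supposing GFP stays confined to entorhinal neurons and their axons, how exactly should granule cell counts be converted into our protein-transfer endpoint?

What does a tau-positive granule cell prove? It holds human tau. It may have received the protein, or it may have received vector and made its own. Does confined GFP settle that? It argues against simple leakage and ordinary vector transport, especially with matched capsid and more particles. Blind counting and placement checks cover the routine errors.

But is the GFP cohort really matched? The tau vector also kills about 70% of the projecting neurons. Their terminals break down right beside granule cell dendrites. That could release vector material, or change its uptake and expression in the dentate. GFP presumably causes no comparable degeneration, so it cannot test this route. Extra particles do not supply the missing injury. I cannot say that vector transfer occurs, but I think it is a real risk.

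Would it cancel between groups? I cannot assume so. Exercise may alter neuronal survival, and thus the amount released. The same problem affects the denominator. Entorhinal expression at five weeks reflects the survivors. If running protects them, the ratio falls even when transfer is unchanged.

So no formula turns these counts alone into protein transfer, and subtracting a GFP count of zero does not help. I would make two changes. First, combine human tau staining with in situ hybridisation for vector RNA in the tau mice. Entorhinal neurons provide the positive control. Second, drop the five-week expression denominator and report donor survival separately.

For each mouse, count granule cell bodies that are positive for NeuN and human tau but negative for vector RNA. Multiply by six, and correct for any within-section sampling. Compare those totals between groups as probable protein transfer. If many tau-positive cells contain vector RNA, or the RNA test is not done, report only human tau-positive granule cells and leave the mechanism open.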